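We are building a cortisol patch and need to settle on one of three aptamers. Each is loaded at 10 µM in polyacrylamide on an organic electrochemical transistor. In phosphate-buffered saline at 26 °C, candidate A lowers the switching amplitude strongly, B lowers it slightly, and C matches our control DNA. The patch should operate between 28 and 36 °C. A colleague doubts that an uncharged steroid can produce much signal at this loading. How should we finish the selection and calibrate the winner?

Compare all three aptamers at several controlled temperatures, and assign each a polarity at every one, before choosing. Temperature apparently changes the unbound conformations and thus the refolding that cortisol causes. C may bind silently at 26 °C, while A could fade or reverse on skin.

Your colleague's doubt would follow from a Donnan potential estimate, but that omits capacitance. Compacting or extending the DNA layer changes C ≈ εA/t (permittivity times area over thickness), which evidently lets neutral ligands register in dilute gels at physiological salt.

1. Cast at least three gels per candidate, plus nonspecific DNA controls, matching loading and buffer.
2. Control the gel itself at 18, 21, 25, 30, 35 and 37 °C, adding your lower limit of 28 °C.
3. At each temperature, repeat cortisol-free readings until they settle. Then add ascending concentrations, incubating for 15 minutes each.
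4. Switch the gate on and off and record the amplitude ΔV. Calculate R = ΔV − ΔV₀ against that temperature's blank. Keep the sign, because absolute values conceal a reversal.
5. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free cortisol concentration. Treat KD as apparent, since immobilization may weaken the candidates unequally.
6. Tabulate polarity and add temperatures around any null or reversal. Choose an aptamer that stays strong with one sign from 28 to 36 °C. If none does, thermostat the sensor away from the null.

Confirm that transfer curve shifts agree with the amplitudes, and that non-faradaic impedance shows the capacitance change reversing when the signal does. At a null, use calorimetry to see whether binding survives. A heat capacity change, ΔCp = dΔH/dT, near zero suggests little refolding, which circular dichroism with and without cortisol can check.

The evidence covers only two aptamers on one platform, with thickness inferred, so take your signs and usable temperatures from your own measurements.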